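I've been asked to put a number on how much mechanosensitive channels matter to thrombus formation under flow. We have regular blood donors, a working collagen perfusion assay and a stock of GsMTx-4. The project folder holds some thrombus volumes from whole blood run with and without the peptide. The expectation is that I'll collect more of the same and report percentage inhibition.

Before I book donors, I need to know what that percentage would include. GsMTx-4 at 2.5 µM lowers P2X1 calcium responses by about 40%. In whole blood, ectonucleotidases keep this ATP-gated channel functional, and losing it altogether costs something like a third of thrombus volume. A vehicle comparison could therefore inflate my answer. I need P2X1 fully blocked before asking what the peptide removes.

Those sizes rest on thin evidence, so I'll begin with my own calcium check. I'll load washed platelets with Fura-2, supply external calcium, and include 0.32 U/mL apyrase to prevent desensitisation. The response to 10 µM α,β-methylene ATP must disappear with 1 µM NF449. I'll test our GsMTx-4 dose alongside it.

Each donation then gets split four ways with equal solvent: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N), and both (NG). Thirty seconds with the peptide before perfusion should suffice.

The decisive volumes are NG and N. Donor by donor, I'll work out 100 × (1 − NG/N), the percentage lost with P2X1 already blocked. I'll also give 100 × (N − NG)/C, which expresses that loss against untreated volume, and label both denominators. I mustn't call the gap from the simple estimate purely off-target, since the pathways can overlap and NF449 leaves less thrombus to inhibit.

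If NG falls below N, the peptide acts beyond P2X1. If N is no different from C, I'll look for desensitised receptors or inactive antagonist. I'd be especially wary with recalcified citrated blood, as my expectations apply to PPACK.

To check shear dependence, I'll run collagen-induced aggregation in stirred suspensions, which GsMTx-4 should leave intact. My report will say "P2X1-independent, GsMTx-4-sensitive component". Piezo1 is the likeliest channel, but I can't claim it without genetic evidence.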